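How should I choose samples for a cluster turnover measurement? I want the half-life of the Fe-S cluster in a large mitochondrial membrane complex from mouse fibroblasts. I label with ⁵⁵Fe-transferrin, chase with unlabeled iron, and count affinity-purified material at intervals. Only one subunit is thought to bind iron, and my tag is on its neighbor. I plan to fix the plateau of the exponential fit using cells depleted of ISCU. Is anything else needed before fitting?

Get your plateau by knocking down the iron-binding subunit. ISCU loss makes cells stockpile mitochondrial iron, so that sample may count higher than your starting point despite lacking clusters, ruining the half-life.

Check that subunit knockdown leaves lysate ⁵⁵Fe per milligram unchanged and lowers resin counts per milligram of input toward an unrelated tagged mitochondrial protein's level. Blot for bait and partners, then fit the decay above this baseline.

Results elsewhere are mixed, so see for yourself whether ISCU depletion raises lysate and control-resin counts.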